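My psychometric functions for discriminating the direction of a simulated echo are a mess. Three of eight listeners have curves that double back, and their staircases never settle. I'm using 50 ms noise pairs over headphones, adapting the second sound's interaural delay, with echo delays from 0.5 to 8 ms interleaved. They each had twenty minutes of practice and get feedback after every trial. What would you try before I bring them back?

I'd first replot the existing trials separately for each listener and echo delay, showing the proportion of "right" responses against signed interaural delay. My best bet is that your staircases are entering a range where a larger interaural delay is no longer easier. Precedence makes the echo's direction hard to hear at short delays, so the track climbs. At 0.5 to 1 ms, the interaural delay then rivals the echo delay, and interference between the overlapping noises can change the cue. Reliably below-chance performance suggests a reversed cue, whereas a plateau at chance suggests no usable cue.

If your noises are broadband, equally intense and have opposite interaural delays, level differences pull toward the echo when echo delay equals interaural delay, because they agree across frequency. At longer echo delays they alternate and the lead wins, possibly because listeners emphasize timing during envelope rises within each band. Someone following the fused image could therefore flip between correct and wrong as the track moves. The crossover is uncertain for your settings, so compare the two ears' spectra across the whole band wherever the curves turn.

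Check also that each echo delay has its own staircase, because a shared track chases very different thresholds. If the separated curves look orderly, pooling was the trouble. If errors occur even on easy 8 ms trials, suspect confusion about which sound to judge, or fatigue if they cluster late. Twenty minutes is little practice for this task, and some listeners need hours.

For the return visit, I'd block by echo delay and use fixed interaural delays of 50, 100, 200, 400 and 600 microseconds, with about 40 trials each. Skip combinations that make one ear stronger across the band, since level alone gives away the answer. Split the interaural delay equally between the ears to keep the mean echo delay constant, and use fresh noise on every trial, identical for lead and lag. Train on the lag alone until they reach 90 percent on easy trials, then introduce the lead at 8 ms and work downward, keeping the feedback. Include a few easy lag-alone trials in every block to measure lapses.

Pilot that on one of the three. If the curves still double back, try clicks to remove the overlap, or fix the interaural delay at 300 microseconds and vary the lag's level. Someone who does well on the lag alone but stays at chance with short echo delays may simply have strong precedence, so report their threshold as beyond your range.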